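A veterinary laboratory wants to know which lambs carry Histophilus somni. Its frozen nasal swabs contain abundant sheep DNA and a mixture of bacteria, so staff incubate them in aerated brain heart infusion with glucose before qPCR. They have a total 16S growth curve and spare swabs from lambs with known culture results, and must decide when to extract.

Total signal is a sum: T = H + B, where H is the target and B is everything else. If H contributes 1% and triples after B stops, T rises just 2%. A flat total therefore cannot locate the target's peak. Nor can pure-culture CO₂ requirements rule out growth in a mixture.

So measure H itself in known positives, alongside negatives, at zero and every two hours from 8 to at least 16, and harvest at its peak. Limited cattle evidence suggests about 14 hours, which needs confirming in lambs.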